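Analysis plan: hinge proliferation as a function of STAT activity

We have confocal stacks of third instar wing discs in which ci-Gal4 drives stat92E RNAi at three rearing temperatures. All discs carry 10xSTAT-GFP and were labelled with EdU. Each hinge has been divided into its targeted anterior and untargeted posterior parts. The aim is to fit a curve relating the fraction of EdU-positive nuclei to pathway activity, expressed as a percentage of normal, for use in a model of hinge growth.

The activity axis will be anchored on separate control discs. Stat92E restricts expression of the secreted ligand Unpaired, so depleted anterior cells overproduce it and push posterior signalling above normal. Calling that posterior 100% would understate anterior activity and place overstimulated tissue at the curve's reference point.

1. Rear driver-matched larvae with a neutral hairpin at each temperature, and image them alongside knockdowns at identical settings.
2. For each compartment, calculate activity as 100 × background-subtracted GFP / mean background-subtracted GFP in the matching control region.
3. Express EdU fractions relative to the same controls. Fit the compartments separately, allowing activities above 100%.
4. Examine sibling discs for reduced mirror and ectopic Nubbin. The extra ligand can change fate, so conditions with ectopic wing tissue will be flagged before fitting.
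5. Repeat with anterior dominant-negative Domeless, which traps ligand and spares neighbours, although its block may be milder.

No fixed correction will be applied, because the size and reach of the posterior increase are not established. Step 2 will estimate its size at each temperature.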